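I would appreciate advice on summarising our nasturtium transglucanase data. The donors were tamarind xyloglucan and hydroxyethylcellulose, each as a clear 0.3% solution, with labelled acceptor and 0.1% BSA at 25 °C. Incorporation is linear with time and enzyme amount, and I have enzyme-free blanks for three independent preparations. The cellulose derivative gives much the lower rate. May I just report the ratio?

Yes. Subtract the blanks, fit the slopes, and divide the hydroxyethylcellulose rate by the xyloglucan rate for each preparation. Give the mean ratio and its spread, describing it as relative activity at your stated donor concentration and assay conditions.

Such ratios can mislead when one donor is insoluble cellulose, because at low BSA the enzyme probably gets held on the fibres. That calls for a titration into percent-level BSA and a retention check. Both your donors are dissolved, however, so there are no fibres to hold it, and your usual 0.1% is appropriate.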